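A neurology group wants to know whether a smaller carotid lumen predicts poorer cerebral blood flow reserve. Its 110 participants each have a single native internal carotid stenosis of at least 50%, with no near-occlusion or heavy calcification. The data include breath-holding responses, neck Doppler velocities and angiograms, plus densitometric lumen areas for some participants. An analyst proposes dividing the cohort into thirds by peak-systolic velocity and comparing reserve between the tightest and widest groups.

**1. What must be settled before reserve is compared?**

The groups must actually reflect lumen area. Once lesions reach about 7 mm, greater length goes with higher velocity at any given area, contrary to intuition about resistance. The fastest third would therefore mix tight stenoses with long, more open ones. That could blur a real association with reserve or credit area with an effect of plaque extent.

**2. How should the analyst build the groups?**

The essential addition is total lesion length, L. Measure it in millimetres during diastole, on the angiographic view showing its greatest extent, and include the mildly narrowed ends. Pair it with the highest peak-systolic (PSV) and end-diastolic (EDV) velocities in m/s. Obtain area in mm² from both A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63), and investigate large discrepancies.

For illustration, a 10 mm lesion with a PSV of 2.8 yields about 4 mm², whereas a 24 mm lesion at 3.25 yields about 6 mm². Velocity would order them backwards.

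Each equation works only above its subtracted velocity and becomes erratic just above it. Expect a quarter or more of lesions to be ineligible, and report who they are, because losing slower jets changes the sample. Drop areas greater than the normal distal lumen, mark lesions under about 7 mm, and then group by area.

**3. What would make the conclusion credible?**

Replication elsewhere has been uneven, so verify the relationship in the densitometry subset first. Refit velocity against angiographic length divided by densitometric area, and reassess the 7 mm boundary. In participants withheld from fitting, require better area estimates than velocity alone provides, with errors unrelated to length. Only then compare reserve, acknowledging that the estimates are noisy, can exaggerate differences and cannot direct an individual's care by themselves.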